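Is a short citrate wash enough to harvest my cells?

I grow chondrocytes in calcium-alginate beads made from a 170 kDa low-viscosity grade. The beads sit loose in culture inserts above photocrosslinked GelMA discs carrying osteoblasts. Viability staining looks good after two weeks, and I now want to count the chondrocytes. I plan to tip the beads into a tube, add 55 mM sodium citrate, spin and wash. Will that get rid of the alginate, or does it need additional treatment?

Best answer: Your usual wash is appropriate. Alginate becomes difficult to remove when GelMA has been crosslinked around it. Citrate then takes away the calcium, but long chains like yours can remain caught in the surrounding network. For that kind of construct, people shorten the alginate beforehand to about 16 kDa with three days of stirring at 80 °C.

Your beads are loose, and the GelMA stays behind in the plate. Once the crosslinks go, the chains pass straight into the liquid that you discard, so there is no reason to degrade the polymer or soak for days.

Cover the beads with several volumes of your citrate solution, made isotonic, and mix gently at 37 °C. Free gels generally dissolve within about 20 minutes. As soon as they have gone, pellet the cells, remove the supernatant, wash in buffer and resuspend for counting. Avoid leaving cells in citrate longer than necessary.

Reports on alginate removal are mixed across labs, so check your first tube under the microscope for gel fragments and confirm viability as you count.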